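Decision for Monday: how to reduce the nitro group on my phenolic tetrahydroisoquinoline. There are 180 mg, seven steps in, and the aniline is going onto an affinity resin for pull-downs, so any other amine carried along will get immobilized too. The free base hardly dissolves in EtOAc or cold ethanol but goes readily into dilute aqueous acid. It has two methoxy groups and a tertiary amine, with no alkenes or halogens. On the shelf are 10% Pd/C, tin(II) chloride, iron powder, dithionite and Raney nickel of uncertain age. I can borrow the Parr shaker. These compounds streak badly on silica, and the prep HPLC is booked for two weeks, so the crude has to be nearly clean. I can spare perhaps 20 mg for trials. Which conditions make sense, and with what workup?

I'd use Pd/C and hydrogen in aqueous methanol with acetic acid to dissolve the base. Avoid HCl and tin(II) chloride, since the hydroxylamine intermediate can give a chloroaniline that would also couple to your resin. With HCl, your electron-rich phenol ring might also be chlorinated, even under hydrogen. Start from the free base, since a hydrochloride salt brings chloride back in.

1. Dissolve 10 mg in 1 mL of 4:1 methanol/water with about five equivalents of acetic acid, adding more if needed. Add 2 mg of Pd/C under nitrogen.
2. Stir vigorously under a hydrogen balloon, checking LC-MS hourly until both nitro and hydroxylamine (product plus 16) are gone. If it stalls, use the Parr at 30 to 40 psi.
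3. If clean, run the bulk at the same ratios.
4. Purge, filter through washed Celite and rinse with the reaction solvent, keeping the cake wet.
5. Remove the methanol, adjust to pH 8 to 9 with bicarbonate and extract four times with 3:1 chloroform/isopropanol. Stronger base loses product as the phenolate. Dry over sodium sulfate and concentrate. This also removes acetate, which would compete in a carbodiimide coupling.

Keep the other 10 mg for the fallback, five equivalents of iron in aqueous ethanol and acetic acid at 60 °C, though iron salts can hold on to phenols. Dithionite risks sulfamate byproducts, and old Raney nickel is unreliable.

Store the aniline cold and dark under nitrogen, and couple it promptly.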